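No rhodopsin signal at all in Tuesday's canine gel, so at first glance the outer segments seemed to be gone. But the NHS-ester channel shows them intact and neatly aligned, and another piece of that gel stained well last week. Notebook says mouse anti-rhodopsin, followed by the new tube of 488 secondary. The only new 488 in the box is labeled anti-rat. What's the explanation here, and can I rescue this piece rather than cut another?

You almost certainly used the anti-rat secondary on a mouse primary. If it is cross-adsorbed against mouse IgG, it would give essentially no signal. The NHS-ester channel shows that the outer segments are there, and this piece should be rescuable because the primary is probably still bound.

Wash the gel in PBS three times for 10 to 15 minutes, then add a proven anti-mouse 488 at your usual dilution, or about 1:400 in PBS with 2% BSA, for 2.5 to 3 hours at 37°C with gentle rocking. Wash three times in PBS with 0.1% Tween, re-expand in water, and remeasure before imaging. There is no need to strip it. If you also used a rat primary, it will already be labeled in 488, so choose a free color for the anti-mouse.

If the signal is weak or absent, some primary may have been lost during the water washes, so repeat the primary, overnight if convenient, and then the secondary. Should that fail, check the 488 settings on last week's piece before cutting another. Mark the new tube's cap "RAT" so it doesn't happen again.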